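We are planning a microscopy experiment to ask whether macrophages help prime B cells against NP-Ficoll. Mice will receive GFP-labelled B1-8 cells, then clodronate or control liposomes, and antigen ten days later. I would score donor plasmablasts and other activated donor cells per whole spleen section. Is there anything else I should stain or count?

Add B220 and count all B cells in those sections. In CD4-depleted, sporozoite-immunized mice, clodronate can sharply shrink the splenic B cell pool, with only plasmablasts among donor subsets falling further. Findings vary between labs and may not extend to NP-Ficoll, but fewer green cells could simply accompany an emptier spleen. Check by bead-counting B cells from a weighed portion, and report whole-spleen totals. If they are down, start by comparing 100 × donor subset count ÷ total B cells per section before judging priming.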